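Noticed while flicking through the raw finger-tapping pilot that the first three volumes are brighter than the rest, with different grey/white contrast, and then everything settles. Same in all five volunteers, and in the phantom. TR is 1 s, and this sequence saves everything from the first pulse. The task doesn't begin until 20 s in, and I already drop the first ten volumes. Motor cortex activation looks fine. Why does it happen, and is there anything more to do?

Nothing is wrong. You are seeing the longitudinal magnetisation settle into its steady state. The first pulse meets fully relaxed tissue and gives a large signal. With a TR of 1 s there isn't time for full recovery between pulses, so the signal falls over the next few volumes until loss and recovery balance. Grey matter, white matter and CSF have different T1 values and fall by different amounts, which explains the changing contrast. The phantom does it for the same reason. Many sequences hide this by running dummy scans before saving anything.

Dropping ten volumes gives you 10 s, which is ample, and still leaves 10 s of baseline before the task. There is no need to change the acquisition.

Just make sure your event timings refer to the trimmed series. If the task starts 20 s after the first saved volume, its onset becomes 10 s, and any motion regressors must cover the same volumes as the trimmed data. Your good motor activation suggests that this is already right. If you later use fMRIPrep, note that it flags these early volumes without removing them, so you would still drop or model them.

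Keep the untrimmed files, since the first volume's contrast can make it a useful registration reference, and carry on with the study.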